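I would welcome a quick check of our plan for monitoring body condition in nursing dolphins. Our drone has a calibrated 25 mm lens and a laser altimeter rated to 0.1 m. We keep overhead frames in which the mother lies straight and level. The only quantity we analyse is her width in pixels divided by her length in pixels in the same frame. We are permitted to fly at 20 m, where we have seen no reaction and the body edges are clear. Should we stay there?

Yes, stay at 20 m. Climbing to 40–50 m is useful when laser height converts pixels into metres, because height error over water can be several times the rating and weighs most heavily on low flights. Your index divides two distances in one frame, so the scale factor cancels, along with any altimeter error. Clear body edges matter more to you, especially as width spans relatively few pixels. Keep the animal centred, reject frames with roll or splash, and mark a subset twice to check repeatability.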